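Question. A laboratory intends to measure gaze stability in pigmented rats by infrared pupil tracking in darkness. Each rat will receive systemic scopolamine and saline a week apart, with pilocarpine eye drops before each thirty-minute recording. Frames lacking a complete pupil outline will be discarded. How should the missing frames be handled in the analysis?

Model answer. The measurement depends on stimulating a receptor that one condition blocks. In any such design, data quality can follow treatment, so gaps cannot be assumed random.

In mice, scopolamine's muscarinic blockade reportedly leaves pilocarpine unable to keep the pupil small enough. Rats have the same opposing iris muscles, so the problem should be suspected. Wide pupils would slip behind the lids, especially at eccentric gaze, and discarding those frames could make treated rats look falsely steady.

Prevention is better than interpolation. Pilot pilocarpine with and without brimonidine 0.2%/timolol 0.5%, which lessens the adrenergic drive to the dilator, in scopolamine-treated rats in darkness. Rat doses must be established, with checks for sedation. If the addition is needed and works, it should give smaller pupils and fewer gaps. Then use both preparations in saline and scopolamine sessions alike, and report frame loss for each.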